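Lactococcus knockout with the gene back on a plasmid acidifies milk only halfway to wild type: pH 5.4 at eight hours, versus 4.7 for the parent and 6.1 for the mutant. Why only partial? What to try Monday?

My best bet is polarity: the knockout also reduces expression of downstream genes, which your plasmid doesn't supply. If the gene stands alone or comes last in its operon, start with the second cause.

1. Polarity can be checked by RT-qPCR of the next gene. If it is low, complement with the downstream genes included, or make an in-frame deletion.
2. The plasmid may be lost without selection, or it and the antibiotic may slow growth. Use a stable theta-replicating vector or a chromosomal copy.
3. Expression may be too low or high. Use the native promoter, or titrate nisin from 0.1 to 5 ng/mL for a nisin-inducible construct in a nisRK host.
4. The mutant may have lost a native lactose or protease plasmid during construction. Check lacG and prtP by PCR, and rebuild if either was lost.

On Monday, inoculate milk with washed, density-matched cells of the parent with empty vector, the mutant with empty vector and three complemented clones. Follow pH hourly and at 24 hours, and plate with and without antibiotic at eight hours to measure plasmid loss. Include a set with 0.5% glucose and 0.2% casein hydrolysate, since rescue there points to lactose use or proteolysis.

If the parent with vector also reaches only about 5.4, your complementation is effectively complete.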